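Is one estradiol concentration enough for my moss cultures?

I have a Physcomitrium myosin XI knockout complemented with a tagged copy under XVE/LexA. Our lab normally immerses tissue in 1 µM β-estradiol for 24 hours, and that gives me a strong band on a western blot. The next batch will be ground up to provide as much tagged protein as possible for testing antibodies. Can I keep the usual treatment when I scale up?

Yes, keep it. Closely spaced doses between 0.02 and 1 nM matter when you are ranking developmental processes by how much activity they need, because successive stages of rescue can lie only twofold apart and a broad series skips them. Your tissue is going into an extract, and all you need is plenty of protein, so there are no intermediate states to resolve. Immerse at 1 µM for 24 hours, keep a small solvent-only sample for comparison, and confirm the band in the larger batch.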